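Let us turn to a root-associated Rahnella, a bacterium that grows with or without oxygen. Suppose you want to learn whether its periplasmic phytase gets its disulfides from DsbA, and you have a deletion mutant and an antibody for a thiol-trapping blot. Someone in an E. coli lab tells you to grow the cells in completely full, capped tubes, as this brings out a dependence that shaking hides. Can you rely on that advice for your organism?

A flask result taken at face value could strike a real substrate off your list. In aerated E. coli, OmpA and some other envelope proteins are substantially oxidized even with DsbA gone. Matching the aeration perfectly does not help, because much of that oxidation depends on the oxygen you are supplying. Probably air oxidizes the proteins directly, although the cells might instead have a reserve pathway that runs on aerobic metabolism.

How good is the advice, then? For those proteins it works, whichever account is right. Limit the oxygen, and the mutant falls far below the wild type. But that assurance belongs to one E. coli background in minimal medium. For your phytase it is a reasonable bet, and eight cultures will tell you whether it pays.

First, inoculate wild type and mutant, each in duplicate, into 15 mL screw-cap tubes. Fill them right to the top and close them tightly. This step matters most, since it sets the oxygen supply while the protein is being made. Second, grow duplicates of both strains in shaken flasks of the same medium, aiming for a comparable growth phase.

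Third, tip each culture straight into ice-cold trichloroacetic acid, to a final 10% weight per volume. Acid halts thiol chemistry, so you can do the rest in air. Fourth, pellet the protein, wash it with cold acetone, and dissolve it in buffered SDS containing an alkylating reagent such as AMS, treating every sample alike. Fifth, run a nonreducing gel and blot it. Reduced phytase takes up the reagent and runs more slowly.

Finally, compare mutant with wild type among the flasks, and again among the tubes. Look at whether the wild type is still oxidized in the tubes, for otherwise the growth condition itself is disturbing the protein. If it is still oxidized and the gap between strains has grown, adopt the tubes alongside your flasks for the phytase work.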